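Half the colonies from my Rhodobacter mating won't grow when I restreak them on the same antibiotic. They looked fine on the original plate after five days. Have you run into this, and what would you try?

The likeliest explanation is that the failures were never resistant. On a crowded mating plate, sensitive cells can grow where the antibiotic has decayed or been broken down by neighbors, and that protection disappears on restreaking. Tetracycline is especially prone to this in the light. Use fresh plates, incubate aerobically in the dark, wash the mating mixture, and plate tenfold and hundredfold dilutions. Pick well-isolated colonies as soon as they appear, usually at two to four days at 30°C.

Next I'd suspect donor carryover. E. coli can persist on the first plate, particularly auxotrophs fed by neighboring cells, then fail when streaked alone. Such colonies are usually cream rather than red. Washing helps, as does stronger counterselection, such as a DAP-requiring donor or rifampicin with a resistant recipient.

The third possibility is an unstable or toxic construct. If the empty vector gives colonies that all restreak, suspect the insert and reduce its expression. With a suicide vector, only integrants will keep growing, so check that your homology arms are roughly 500 to 1,000 bp.

To separate these, patch about 20 original colonies onto selective medium, plain medium and LB at 37°C, with a known resistant strain to check the selective plates. Pigmented growth only on plain medium means escapees or plasmid loss, while cream growth overnight on LB means donor (add DAP if it needs it). Also plate each parent alone at the mating density. Colonies from the recipient alone mean the selection is too weak, so titrate the antibiotic upward.

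You may already have what you need in the half that regrow. Streak a few twice to single colonies, confirm by PCR, and freeze them.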